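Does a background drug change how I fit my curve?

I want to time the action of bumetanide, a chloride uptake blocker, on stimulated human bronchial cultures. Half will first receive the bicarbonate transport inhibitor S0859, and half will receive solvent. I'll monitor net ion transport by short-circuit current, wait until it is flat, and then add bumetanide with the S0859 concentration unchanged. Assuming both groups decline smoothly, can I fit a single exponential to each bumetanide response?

Best answer: Yes, use the standard fit for both groups.

The trouble with S0859 comes just after it is added. In human bronchial cultures it drives current up a little before bringing it down, so a decay fitted across that period describes a mixture of two responses. You will be waiting for a flat current before the next addition, which puts that episode outside your fitting window. Bumetanide itself produces no transient in human bronchial cultures whose CFTR anion channels are blocked, the condition used to reveal one.

Take bumetanide addition as time zero, leave out the normal mixing interval, and fit I(t) = I∞ + A·exp(−t/τ). I∞ is the final current, A is the decaying amplitude, and τ is the apparent time constant, including the time the drug needs to reach its target. Let all three vary for each culture, since the pretreated group can start from a lower current. Then compare τ between the S0859 and solvent groups, pairing by donor if you use several.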